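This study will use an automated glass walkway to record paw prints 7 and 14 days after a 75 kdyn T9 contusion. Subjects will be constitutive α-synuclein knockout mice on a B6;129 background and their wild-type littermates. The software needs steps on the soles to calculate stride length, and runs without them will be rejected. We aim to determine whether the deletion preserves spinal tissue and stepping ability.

Every mouse will remain in the analysis, including those without usable prints. On the nine-point Basso Mouse Scale (BMS), this line scores about two points below controls after this contusion, although more axons survive just above the lesion centre. If that deficit carries over to the walkway, rejected runs will selectively remove knockouts, and treating failure as tissue loss will mislead.

We will therefore count axons and obtain blind, drug-free BMS scores on both days. The proportion stepping on their soles (BMS at least 4) will accompany stride length. If littermates do not differ, no drug will be given.

If knockouts score lower, both genotypes will receive the dopamine D1/D5 agonist SKF-81297, 1 mg/kg intraperitoneally, after their walkway runs. Blind open-field rescoring will follow at 15 minutes, with movement time compared before and after to detect general stimulation. The drug transiently improves BMS stepping in these knockouts, but the response cannot tell us whether dopamine is lacking.

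We will report drug responses as reserve capacity, assess tissue protection by histology, and calculate gait measures from undrugged runs only.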